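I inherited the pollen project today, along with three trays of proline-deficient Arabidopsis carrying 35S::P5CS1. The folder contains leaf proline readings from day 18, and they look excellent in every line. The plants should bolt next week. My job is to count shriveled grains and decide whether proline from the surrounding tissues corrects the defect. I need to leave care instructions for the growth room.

Those leaf readings guarantee me nothing, because this transgene can go silent around flowering. Plain water could give me a meaningless negative, and culling silent lines could empty my trays. I'll request 100 mM NaCl twice weekly from the onset of flowering to the end, which can bring floral proline back. Transgenics, untransformed mutants and wild type each need salted and unsalted sets. The evidence is thin, so I'll confirm that salted transgenic inflorescences clearly exceed salted mutants in proline and approach unstressed wild type. I'll score flowers formed during treatment, reducing the dose if wild-type pollen deteriorates.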